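Can a preparation step be done too thoroughly? In expansion microscopy, I read, cells are chemically tied into a gel that swells to magnify them. Anchoring with methacrolein for hours instead of minutes leaves dense structures less enlarged than the gel, probably because they become overfixed. What I take from this is that a necessary treatment can have a surprisingly early optimum, beyond which a safety margin damages the result.

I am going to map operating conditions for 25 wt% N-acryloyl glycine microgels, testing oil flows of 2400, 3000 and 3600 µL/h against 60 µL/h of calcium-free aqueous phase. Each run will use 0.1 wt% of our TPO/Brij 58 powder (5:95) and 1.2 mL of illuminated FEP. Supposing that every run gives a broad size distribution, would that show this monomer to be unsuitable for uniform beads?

All my runs share one hefty dose of the ingredient that drives the reaction, so all could lie beyond its optimum. Powder loading is my anchoring time, and bead uniformity my faithful expansion. This loading gives undersized, highly variable beads, probably because the Brij surfactant reduces interfacial tension enough to cause jetting. I would be rejecting a usable monomer. The match has one limit, though. The microscopist shortens the treatment, while I need less material and ample time.

Only 0.001 wt% powder is needed to cure 25 wt% droplets over roughly 20 minutes, which my coil provides even at the fastest flow. I will run the map at that loading, adding 10 mg of a 0.1 wt% dispersion per gram of feed. For each flow, I will verify the cure by FTIR and size 100 beads in oil, accepting a coefficient of variation under 10%.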